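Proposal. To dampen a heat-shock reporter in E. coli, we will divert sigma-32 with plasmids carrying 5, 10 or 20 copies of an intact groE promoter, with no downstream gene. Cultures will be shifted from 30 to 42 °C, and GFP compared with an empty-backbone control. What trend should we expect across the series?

Review. These decoys present their binding sites within functioning promoters. Such placement can weaken a decoy, possibly because initiation interferes with the protein being captured. TetR, for example, is sequestered better by bare, spaced operators than by equally many in promoters. That advantage, however, requires a recognition site that still exists once the promoter elements are removed.

The target here is a sigma factor. As part of RNA polymerase holoenzyme, it recognises the promoter elements themselves, so stripping them out would destroy the bait. Intact promoters are the right design. To the extent that the arrays compete for a limited pool of holoenzyme, reporter induction should fall as copies are added, by an amount that depends on sigma-32 abundance. Build the three arrays as proposed, and compare them with the empty backbone.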